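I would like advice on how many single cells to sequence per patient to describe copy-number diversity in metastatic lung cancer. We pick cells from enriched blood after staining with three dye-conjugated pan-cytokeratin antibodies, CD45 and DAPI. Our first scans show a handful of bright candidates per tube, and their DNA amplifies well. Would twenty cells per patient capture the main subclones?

Twenty could mislead you if only bright cells get picked. Direct conjugates, even pooled, can overlook roughly nine in ten cytokeratin-poor cells, because isoform coverage does not guarantee brightness. First switch to unlabelled mouse IgG1 cytokeratin primaries, wash, and amplify with Alexa Fluor 488 anti-mouse IgG1. Pair this with an IgG2a CD45 antibody, such as 5B1, so the secondary leaves leukocytes unlabelled. The gain in patients is uncertain, so compare stains on split samples and check DNA quality before setting your number. Subclones without cytokeratin will still be absent.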